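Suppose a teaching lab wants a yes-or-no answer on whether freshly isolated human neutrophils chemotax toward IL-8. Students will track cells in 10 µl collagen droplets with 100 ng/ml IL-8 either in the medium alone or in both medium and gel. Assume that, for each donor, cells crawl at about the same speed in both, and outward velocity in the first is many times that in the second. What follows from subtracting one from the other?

Start with what each droplet measures. Outward velocity is the mean change in distance from the center per unit time. Write its value in the gradient as G = C + B, where C is chemotaxis and B is any outward bias of moving cells.

Neutrophils drift slightly outward even with attractant in both compartments, and the cause is not established. Write that drift as U = c + B, where c is any real chemotaxis toward a weak gradient that adsorption to collagen might create. Similar speeds let us use the same B in both expressions.

Then G − U = C − c. If the drift is all bias, c is zero and subtraction gives C. If it is real chemotaxis, subtraction understates C. This causes trouble when a weak response lies close to the drift, and attractant-free and reversed droplets are then needed to judge direction.

Here G far exceeds U at matching speeds, and only a yes or no is wanted. Neither explanation can turn that excess into a false positive. Subtract as usual and conclude that the cells chemotax.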